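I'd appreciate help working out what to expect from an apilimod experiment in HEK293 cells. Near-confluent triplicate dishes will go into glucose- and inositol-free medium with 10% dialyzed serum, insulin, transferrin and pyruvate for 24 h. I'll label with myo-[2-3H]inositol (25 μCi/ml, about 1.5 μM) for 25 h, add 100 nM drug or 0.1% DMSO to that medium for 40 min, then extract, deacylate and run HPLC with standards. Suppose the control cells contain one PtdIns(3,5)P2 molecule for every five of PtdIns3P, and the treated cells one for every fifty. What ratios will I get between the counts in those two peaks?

Each of these lipids contains one inositol ring, and deacylation keeps the tritium in the glycerophosphoinositol head group. The extra phosphate on PtdIns(3,5)P2 adds no counts, so the peak ratio equals the molar ratio provided both lipids have the same specific activity.

That raises the question of whether 25 h is long enough for labeling. The slow step is getting tracer into the large PtdIns pool, and a day of labeling after inositol depletion should take that a good way toward equilibrium. PtdIns3P is made from PtdIns, and PtdIns(3,5)P2 from PtdIns3P, with both small pools turning over in minutes. They will therefore share essentially the same specific activity even if PtdIns has not quite reached its plateau, and any shortfall cancels in the ratio. Apilimod changes the pool sizes by inhibiting PIKfyve, but the 40 min treatment takes place in the same labeling medium, so it does not introduce unlabeled inositol into either pool.

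Integrate both peaks after subtracting the local baseline, taking most care with the small PtdIns(3,5)P2 peak in the treated samples. You should get **PtdIns(3,5)P2 to PtdIns3P count ratios of about 1:5 (0.20) with DMSO and 1:50 (0.02) with apilimod**, a tenfold fall in the ratio.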